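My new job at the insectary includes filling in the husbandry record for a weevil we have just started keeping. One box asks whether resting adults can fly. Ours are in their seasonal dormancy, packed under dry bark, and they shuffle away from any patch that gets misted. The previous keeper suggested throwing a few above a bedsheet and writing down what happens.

I should test them on a wet earthen tile standing in water. I will fill a tray halfway up the tile, keep the tile away from the rim, add about 20 weevils, and count departures by air inside a cage. A throw may leave a capable but dormant flier unmoved, whereas these animals still avoid moisture, and an island makes wings their exit. The idea rests on one darkling species, so I will also toss a separate batch and watch for weevils crossing the water. Flight in either test earns a yes.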